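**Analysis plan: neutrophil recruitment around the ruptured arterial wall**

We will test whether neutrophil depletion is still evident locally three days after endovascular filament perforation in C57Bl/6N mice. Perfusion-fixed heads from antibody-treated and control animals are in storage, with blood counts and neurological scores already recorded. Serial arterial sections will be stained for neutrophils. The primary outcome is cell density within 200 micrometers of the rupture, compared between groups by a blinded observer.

Distances will be measured from a breach confirmed in each animal. Centering on the carotid bifurcation would often mean scoring unpunctured wall, since filaments in this strain apparently tend to exit earlier, where the internal carotid turns sharply after entering the skull. We will therefore excise the artery from flush with the carotid canal through the origins of both branches, and section proximal end first. Missing breaches will prompt inspection of the skull-base stump. Because supporting evidence is sparse and sites vary, probably with strain or filament, fresh pilot cadavers will be mapped beforehand.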